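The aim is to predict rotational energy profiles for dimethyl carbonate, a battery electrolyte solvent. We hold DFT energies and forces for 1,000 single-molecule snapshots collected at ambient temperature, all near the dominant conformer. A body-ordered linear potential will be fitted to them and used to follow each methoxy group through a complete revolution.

Ordinarily, one would begin by mean-centering the energies. That trims test errors but equates the molecule's stability with that of its separated atoms, which can turn unseen rotational barriers into drops.

We will instead freeze each one-body term at the element's free-atom energy, calculated in its ground spin state with matching DFT settings. Forces and binding energies (totals minus summed atomic energies) will be fitted together, with no adjustable offset. Because supporting evidence is sparse, acceptance will require agreement with an independent DFT methoxy scan.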